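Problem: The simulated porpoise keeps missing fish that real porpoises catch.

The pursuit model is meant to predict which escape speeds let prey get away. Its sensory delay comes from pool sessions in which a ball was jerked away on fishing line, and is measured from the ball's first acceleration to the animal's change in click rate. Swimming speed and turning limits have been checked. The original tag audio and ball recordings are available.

Remedy: Recalculate the delay before tuning anything else. Taking up slack spins the ball and triggers its sensor with little effect on the echo. This can add roughly 100 ms, enough to double the model's delay. Stack the tag's echoes click by click, select trials where target range makes a sharp V, and time each response from its tip. Confirm that the echo's strength and slope stay steady between sensor onset and the turn. Keep acceleration as the measure of pull strength. Rerun the model, remembering that the revised delay describes fast escapes and may be somewhat short.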